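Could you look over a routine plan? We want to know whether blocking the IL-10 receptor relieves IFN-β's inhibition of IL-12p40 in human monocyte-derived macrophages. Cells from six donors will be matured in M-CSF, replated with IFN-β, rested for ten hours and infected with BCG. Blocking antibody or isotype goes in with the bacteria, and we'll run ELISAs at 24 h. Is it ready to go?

Your rest period doubles as a pretreatment, so the cells receive two cues in sequence. An early cue can leave a cell in a different state by the time the next arrives, and the pair may then do something quite unlike what they do together.

Mouse marrow-derived macrophages infected with *M. tuberculosis* appear to behave this way, probably because early interferon primes them. If yours do too, the ten hours could leave you with no inhibition to relieve. You might then dismiss IL-10 as a mediator in human cells, having tested it on an unsuitable schedule. With another species and bacterium this is only a suspicion, and even the mouse evidence is slim.

In the mouse cells, IFN-β within two hours of infection reduces p40, while an 8–12 h lead increases p40 and, more weakly, TNF-α. IL-10 goes up on both schedules, so it can't tell you which response you have.

Before using all six donors, add your dose at 12, 8, 4, 2 and 0 h before BCG. Infect and harvest everything together, keep washes identical, and express p40 relative to matched, untreated infected wells. Then run the antibody at a lead that reproducibly suppresses. Compare proportional inhibition with and without blockade, since blocking IL-10 can raise the baseline by itself.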